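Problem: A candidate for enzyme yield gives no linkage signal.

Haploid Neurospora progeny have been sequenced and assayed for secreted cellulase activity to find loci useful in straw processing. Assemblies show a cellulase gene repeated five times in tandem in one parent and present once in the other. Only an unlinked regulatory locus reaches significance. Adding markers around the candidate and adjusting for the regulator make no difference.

Possible cause: The array may have changed length in the progeny. Extra markers only refine ancestry, so they cannot recover the dosage signal.

Remedy: Estimate copies in each assayed isolate as mean deduplicated repeat coverage divided by single-copy flanking coverage. Fit activity against that count separately for each regulator allele, and report both slopes with confidence intervals, since one background may be unresponsive. If all counts match the corresponding parent, the original scan adequately tests the average effect. Until you have counts, record only that no haplotype effect was detected.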